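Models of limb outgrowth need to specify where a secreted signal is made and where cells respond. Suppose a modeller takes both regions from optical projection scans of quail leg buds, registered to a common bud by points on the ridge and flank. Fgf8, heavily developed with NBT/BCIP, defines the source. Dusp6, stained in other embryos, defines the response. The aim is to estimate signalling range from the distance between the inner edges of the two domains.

That distance will probably be too short. Heavy precipitate erases the ridge from the autofluorescence guiding registration, and the mapped source invades the mesenchyme instead of shifting outward. Locate the source in sections, and restrict it to that layer in the model. For new scans, use fluorescent tyramide detection, which can reduce the spread but cannot reliably separate contacting tissues. Its benefit is poorly quantified, so map known ridge-only and mesenchyme-only markers and treat their overlap depth as your uncertainty. Measure distances near that size directly in double-labelled sections.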